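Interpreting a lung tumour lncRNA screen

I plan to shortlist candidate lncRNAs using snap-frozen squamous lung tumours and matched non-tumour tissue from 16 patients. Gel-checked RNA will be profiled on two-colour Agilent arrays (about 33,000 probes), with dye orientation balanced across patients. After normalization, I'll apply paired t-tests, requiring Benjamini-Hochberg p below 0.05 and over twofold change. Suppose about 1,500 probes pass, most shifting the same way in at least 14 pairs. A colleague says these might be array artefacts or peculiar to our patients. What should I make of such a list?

The labels are the first possible source of a false difference. Cy3 and Cy5 differ in incorporation and brightness, and ozone preferentially degrades Cy5. However, balanced orientation makes such bias favour tumour in half the patients and normal tissue in the rest, so it cannot readily produce twofold agreement in 14 of 16 pairs.

Excision, freezing and extraction can alter or degrade RNA, while labelling enzymes and slide-bound probes have sequence preferences. Matched processing largely cancels these effects, and gel checks exclude gross degradation. Cross-hybridisation may misidentify individual transcripts, but is unlikely to explain 1,500 probes.

The tissue itself also matters, since squamous tumour and aerated lung contain different cell mixtures. Many hits may reflect that composition, but they remain real tissue differences. Pairing removes each patient's baseline, and such consistent shifts cannot come from a few unusual individuals.

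The list should therefore be accepted as a sound shortlist of lncRNA probes differing between squamous tumours and matched lung. About 4.5% of probes passing is entirely plausible for such different tissues, and most strong hits should recur in similar patients. The next step is to collapse probes to transcripts and confirm leading candidates by RT-qPCR in independent pairs, before making claims about function or cell of origin.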